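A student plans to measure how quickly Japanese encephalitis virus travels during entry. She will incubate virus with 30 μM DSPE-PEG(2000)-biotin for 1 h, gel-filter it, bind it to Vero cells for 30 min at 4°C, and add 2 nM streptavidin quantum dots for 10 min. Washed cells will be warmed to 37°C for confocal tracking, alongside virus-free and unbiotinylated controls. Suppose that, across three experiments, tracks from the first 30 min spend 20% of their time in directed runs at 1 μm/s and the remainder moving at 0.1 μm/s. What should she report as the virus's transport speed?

She should report a directed transport speed of about 1 μm/s, occupying 20% of tracked time, with slow movement at 0.1 μm/s for the other 80%. If she wants an overall figure, the time-weighted mean along the track is (0.2 × 1) + (0.8 × 0.1) = 0.28 μm/s. Variation should be given across the three experiments.

The two modes deserve separate reporting because the mean describes neither. The runs have a speed typical of motor-driven transport on microtubules and account for about 70% of the distance travelled.

Might the spots be dots that have come off the virus? That would require substantial detachment within 30 minutes. Biotin and streptavidin stay bound for much longer, and DSPE's two 18-carbon chains generally leave membranes over hours or more. Free lipid is reduced by gel filtration, and the controls reveal label that attaches without virus. Even if some virions fuse during recording, their lipid initially remains in the endosome that carried them. Label loss is therefore unlikely to shift these speeds appreciably.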